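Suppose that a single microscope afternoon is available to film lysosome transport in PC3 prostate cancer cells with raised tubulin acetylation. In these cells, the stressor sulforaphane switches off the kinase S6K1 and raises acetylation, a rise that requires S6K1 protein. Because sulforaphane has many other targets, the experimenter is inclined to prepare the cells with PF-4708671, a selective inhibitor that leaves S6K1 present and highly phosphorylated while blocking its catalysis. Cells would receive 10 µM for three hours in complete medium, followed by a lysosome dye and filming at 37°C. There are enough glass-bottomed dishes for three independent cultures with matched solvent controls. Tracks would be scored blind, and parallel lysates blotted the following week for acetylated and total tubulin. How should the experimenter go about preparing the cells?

Your afternoon depends on the cells actually having raised acetylation, so the link between S6K1 and tubulin matters most. Sulforaphane lowers S6K1 activity and raises acetylation, and the rise needs S6K1 protein. It is tempting to conclude that inactive S6K1 drives acetylation. But the same facts would hold if the protein merely permitted a response triggered by one of sulforaphane's other targets, with kinase inhibition occurring alongside. In that case, a selective inhibitor would omit the very stress you need.

Even if inactive S6K1 were the trigger, the two drugs leave it in different states. Sulforaphane suppresses its activating phosphorylation, whereas PF-4708671 leaves it highly phosphorylated. Phosphorylation affects the protein's shape and binding partners, so a function that depends on binding need not be reproduced by blocking catalysis. The substitution therefore rests on two untested assumptions, and next week's blot would reveal a failure only after your microscope time was spent.

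Inadequate exposure is less worrying, since 10 µM for three hours is a reasonable treatment for inhibiting S6K1 in complete medium, and a higher dose would not supply a missing stress signal. Nor do I see a problem with the comparison itself. Three independent cultures, matched solvent controls and blind scoring can reveal a substantial transport change, although they cannot make an ineffective treatment informative.

Sulforaphane's other targets do limit interpretation, because they could alter lysosome movement independently of tubulin. Still, you would be filming the state you set out to observe, and could describe transport as accompanying raised acetylation without claiming causation.

I would prepare the cells with sulforaphane, using the dose and timing already known to raise acetylation in PC3 cells, and keep your controls and scoring. I think there is a substantial risk that PF-4708671 alone would leave acetylation unchanged, though I cannot be certain. As the one precaution, blot a trial preparation for acetylated and total tubulin before the session, and film once you have seen the rise.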